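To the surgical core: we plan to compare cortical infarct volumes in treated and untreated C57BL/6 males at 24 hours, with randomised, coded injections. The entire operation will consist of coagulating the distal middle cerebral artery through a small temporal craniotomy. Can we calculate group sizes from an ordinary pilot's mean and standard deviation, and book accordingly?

Biased allocation would be most people's concern, but you have randomised it.

Arterial occlusion in this strain does raise another question, since disabling a shared supply can add unintended damage to the measured effect. In filament surgery, closing the common carotid can cause posterior cerebral artery infarcts, roughly doubling some lesions. Labs disagree, so filament users should check posterior sections when adopting an open carotid, temporary pterygopalatine tie and 1.5 mm coating.

That problem needs either carotid closure or a coating across the posterior artery's origin. Your operation involves neither, so it won't split your animals into those two lesion classes. Run the ordinary pilot, choose the smallest difference worth detecting, calculate numbers from its standard deviation, and book both groups interleaved across surgery days.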